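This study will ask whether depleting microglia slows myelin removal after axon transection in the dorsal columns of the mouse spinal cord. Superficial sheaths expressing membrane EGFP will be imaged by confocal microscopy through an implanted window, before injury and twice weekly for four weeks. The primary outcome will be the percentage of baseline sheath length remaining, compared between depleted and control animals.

Apparent gaps will be examined for membrane before any is subtracted, and every connection found will count as remaining sheath. In mouse cortex, sheaths deprived of axons can resemble chains of bright pieces, and limited qualitative evidence suggests that confocal imaging can miss faint links between them. The same precaution is inexpensive in spinal cord. Without it, a treatment that merely changed the brightness of thin membrane could appear to change removal.

Acquisition will be decided ahead of the main series. A few fragmented sheaths and healthy neighbors from each condition will be reimaged with increased power or averaging, and signal within gaps will be compared with local background. To exclude blur and crossing processes, a connection must appear as a thin strand along the sheath's path in individual slices.

If connections emerge, the settings that show them will be adopted. If none emerge, the same sheaths will be imaged by two-photon at 920 nm, where available. That instrument will be adopted only if it adds meaningful length, and the study will otherwise remain on the confocal. The chosen configuration will apply to both groups at every session, including baseline.

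An analyst unaware of treatment will select sheaths running parallel to the imaging plane and trace EGFP on eight-slice projections. The analyst will inspect the underlying slices at every apparent interruption, trace through accepted connections, and deduct only signal-free breaks longer than 1.5 µm. Percent remaining will equal 100 × current length / baseline length.

For sheaths with unresolved gaps, summed length will be reported as a lower bound, together with end-to-end span. Both measures will be averaged within each mouse at each session. The treatment comparison will then use these animal means, with all accepted dim membrane included in the length remaining.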